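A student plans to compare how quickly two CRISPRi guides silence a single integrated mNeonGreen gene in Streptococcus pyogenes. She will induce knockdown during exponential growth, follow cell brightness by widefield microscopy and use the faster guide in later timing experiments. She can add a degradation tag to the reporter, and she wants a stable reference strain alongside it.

**Which ssrA tag should she try first?**

She should try LDD. The standard ASV ending leaves cells nearly invisible in at least one strain, giving little decline to measure.

**Could LDD be her stable reference?**

No. LDD cultures lose roughly half their fluorescence within three hours of translation stopping. She needs untagged mNeonGreen.

**Can fading rank the guides?**

It may, if they differ by hours. She should verify that translation-blocked LDD cells roughly halve in three hours yet remain visible, then confirm with one knockdown. For differences of minutes, she should measure mRNA.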